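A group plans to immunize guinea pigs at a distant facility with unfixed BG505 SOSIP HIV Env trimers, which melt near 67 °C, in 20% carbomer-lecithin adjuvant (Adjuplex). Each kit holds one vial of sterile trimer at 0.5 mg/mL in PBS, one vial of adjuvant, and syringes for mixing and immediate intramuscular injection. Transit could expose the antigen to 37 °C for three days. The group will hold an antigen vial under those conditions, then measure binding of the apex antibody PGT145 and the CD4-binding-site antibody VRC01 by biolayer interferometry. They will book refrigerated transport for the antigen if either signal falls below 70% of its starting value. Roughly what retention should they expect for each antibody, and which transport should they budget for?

During transit the trimer sits in PBS in its own vial. Carbomer and lecithin might affect an unfixed trimer on prolonged contact, but they meet it only just before injection. They therefore play no part in either the journey or the planned hold.

In that vial, some protein will stick to the walls, but at 0.5 mg/mL the loss should be a tiny fraction of the total. Sterility removes microbial growth as a route to degradation. Trace proteases carried through purification are possible, although a well-purified, heavily glycosylated trimer should suffer little in three days.

The remaining protein could unfold, dissociate or aggregate. A melting point does not guarantee storage stability, because slow irreversible changes can occur below it. Still, 37 °C leaves a thirty-degree margin, the engineered disulfide holds gp120 to gp41, and the proline substitution disfavours the postfusion form. With little unfolded material to feed it, aggregation should be slow too.

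A subtler fate is opening at the apex without unfolding. PGT145 needs a closed, assembled apex and would register this, whereas VRC01 can also bind open trimers and isolated gp120. That makes PGT145 the likelier signal to fall. However, BG505 SOSIP strongly favours the closed state, and nothing in PBS acts like CD4 to trap it open, so brief excursions should mostly reverse.

Finally, the sample reaches the biosensor. A saturated response could conceal some loss, and differences in sensor loading could mimic it. Neither is a reason to expect real damage, and both are manageable in the way the comparison is run.

I would expect about 90 to 100% retention for PGT145 and 95 to 100% for VRC01, with assay scatter possibly putting either slightly above its starting value. They should budget for unrefrigerated transport of the antigen. In the planned test, they should run the warmed sample beside an unstressed aliquot at the same subsaturating concentration. These figures are forecasts, but I would be quite surprised to see either antibody fall below the 70% threshold.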